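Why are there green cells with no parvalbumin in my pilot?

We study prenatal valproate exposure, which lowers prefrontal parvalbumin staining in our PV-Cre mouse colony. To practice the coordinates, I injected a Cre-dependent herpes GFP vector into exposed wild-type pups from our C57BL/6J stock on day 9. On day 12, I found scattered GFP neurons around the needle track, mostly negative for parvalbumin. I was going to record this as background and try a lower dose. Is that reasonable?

Yes, that is background, and lowering the dose is a sensible next step.

There is a situation in which similar cells deserve to be kept. In a PV-Cre animal, a neuron that recently lost detectable parvalbumin can still contain Cre and switch on a promptly delivered vector. You would establish that by staining treated tissue for Cre at the injection age.

Your pilot pups, however, came from wild-type stock. They never made Cre, so there was none to retain, whatever valproate did to their parvalbumin.

First look at an uninjected section and an unused fluorescence channel to rule out autofluorescence, which is common along needle tracks. If the signal is really GFP, it reflects Cre-independent expression or vector that recombined during production.

Then inject a dilution series into Cre-negative pups, keeping volume, survival time and imaging settings fixed. Choose a dose that gives negligible background there and still labels well in PV-Cre pups. If no dose does both, ask for another batch. Keep a Cre-negative group in the main experiment too.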